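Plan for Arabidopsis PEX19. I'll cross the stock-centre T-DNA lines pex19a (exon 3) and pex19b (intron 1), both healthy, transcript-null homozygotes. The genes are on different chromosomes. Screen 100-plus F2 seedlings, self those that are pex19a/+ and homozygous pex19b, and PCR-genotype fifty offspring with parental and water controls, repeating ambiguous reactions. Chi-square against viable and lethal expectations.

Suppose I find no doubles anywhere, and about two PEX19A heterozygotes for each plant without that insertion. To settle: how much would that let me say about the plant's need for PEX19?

Consider what a doubly mutant cell lives through before you sample it. It begins as a haploid spore in a parent with one working PEX19A copy, inheriting peroxisomes and probably some PEX19 protein. If either the pollen or the embryo sac then failed completely, you would get one heterozygote per plant without the insertion. Your 2:1 ratio instead suggests that both gametes function and the loss comes after fertilization. Fifty plants separate those ratios only modestly (33:17 gives p of about 0.02 against 1:1), but the absence of doubles is decisive, since missing them by chance has a probability below one in a million.

Could that embryo be dying of an unrelated mutation in the T-DNA stocks? To remove every double, the mutation would have to be tightly linked to pex19a, yet that line is healthy as a homozygote. An unlinked lethal would kill all PEX19A genotypes equally. You would need a linked lesion that kills only in the pex19b background, which is far less likely than losing two redundant paralogues.

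The other uncertainty is whether the double lives long enough to reach your PCR. As its inherited supply is diluted, it may arrest as an embryo. It might instead form a seed that cannot germinate or establish, because mobilizing stored oil requires peroxisomes. Both would look the same among sampled seedlings, so this affects when you can say it dies, while leaving the requirement intact.

You could therefore conclude that PEX19A and PEX19B redundantly supply an essential function, that one PEX19A copy suffices for survival, and that doubles most likely die after fertilization. Roughly a quarter aborted seeds in the siliques would justify saying embryo lethal, reciprocal crosses would confirm transmission, and transgene rescue would formally establish the cause. The result would not show that adult tissues need PEX19, or that gametophytes can manage without inherited protein.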